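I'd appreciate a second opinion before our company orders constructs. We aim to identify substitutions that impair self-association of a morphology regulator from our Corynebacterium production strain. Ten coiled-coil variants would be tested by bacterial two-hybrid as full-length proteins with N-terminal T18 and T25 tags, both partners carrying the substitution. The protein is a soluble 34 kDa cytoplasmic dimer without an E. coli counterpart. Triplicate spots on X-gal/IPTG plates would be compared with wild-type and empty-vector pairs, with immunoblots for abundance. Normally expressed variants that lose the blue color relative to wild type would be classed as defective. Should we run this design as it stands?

The first thing I wonder is whether this protein can give an interpretable signal in E. coli. Adenylate cyclase complementation works with soluble cytoplasmic partners, and a 34 kDa dimer poses no obvious size or topology problem. A morphology regulator might disturb the host or be bridged by its division proteins, but without an E. coli counterpart there is no native subunit to compete, and I have no particular reason to expect bridging.

Could the tags hide the interaction? An antiparallel coiled coil might hold the two N termini apart, but the wild-type pair would reveal that immediately by failing to turn blue. It would not silently misclassify variants. Putting each substitution in both partners is also right, since it reproduces the mutant homodimer and prevents a wild-type partner from compensating.

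Coiled-coil substitutions can destabilize a protein, making degradation look like lost binding. The immunoblots address that. Because cAMP feeds back on the lac promoters driving the fusions, a noninteracting pair may appear less abundant, but that would make the stated rule conservative rather than create false defects. A stable variant could also be locally misfolded, though that still counts as impaired self-association, which is all that is being claimed.

Finally, X-gal color saturates, so mildly weakened variants may stay blue. That would matter for ranking affinities or declaring residues dispensable. Here the aim is to pick out clear losses among ten variants, and triplicate spots between wild-type and empty-vector controls should do that.

I am fairly confident that none of these concerns undermines the design. I would order the constructs and run it as it stands.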